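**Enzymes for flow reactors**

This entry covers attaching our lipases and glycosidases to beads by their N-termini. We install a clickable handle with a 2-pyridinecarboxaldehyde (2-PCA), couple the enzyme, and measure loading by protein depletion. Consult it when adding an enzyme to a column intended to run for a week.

1. Trial several 2-PCAs and another chemistry on every new enzyme, because selectivity and durability transfer poorly.
2. Check intact masses before and after dialysis, since bead loading reveals nothing about position.
3. If extra handles persist, map the single-handle product by tandem mass spectrometry or replace the reagent. 2-PCAs can stick beyond termini and lysines, although nobody knows how commonly.
4. Dialyze for a week at reactor temperature, because leftover reagent conceals detachment.
5. Adopt the reagent leaving the most lone N-terminal handles, since these determine lasting, oriented attachment.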